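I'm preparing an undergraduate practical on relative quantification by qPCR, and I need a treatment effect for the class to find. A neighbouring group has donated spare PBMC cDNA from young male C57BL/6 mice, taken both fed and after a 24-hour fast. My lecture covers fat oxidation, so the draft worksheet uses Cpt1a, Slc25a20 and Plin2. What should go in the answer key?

Change the genes before writing the key. Fasting induces those PPARα targets in human PBMCs, but your students will probably find Plin2 reduced and no clear increase in the other two. Give them Srebf1, Insig1 and Scd1, which decline in mouse PBMCs as falling insulin quiets the SREBP-1 pathway. Have them calculate ΔCt (target minus mean reference), then ΔΔCt (fasted minus fed). The expected answer is a group fold change, 2^(−ΔΔCt), below one for each gene. Not every lab sees this pattern, so test the donated cDNA yourself before class.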